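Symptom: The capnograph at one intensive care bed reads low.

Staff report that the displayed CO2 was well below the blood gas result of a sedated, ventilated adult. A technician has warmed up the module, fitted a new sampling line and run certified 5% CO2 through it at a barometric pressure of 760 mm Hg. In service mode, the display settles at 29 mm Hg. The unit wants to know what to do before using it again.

The low reading persists on cylinder gas, which should give 0.05 × 760 = 38 mm Hg. In patients, even an accurate capnograph usually reads below arterial blood because of uneven gas exchange and emptying. That is the gap which a 10-second inspiratory hold and a 4-second expiration close on average. No lung was involved in this check, so the 9 mm Hg shortfall is an equipment error. Check for leaks, zero and calibrate according to the manual, and retest. Send the module for repair if it remains outside tolerance.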